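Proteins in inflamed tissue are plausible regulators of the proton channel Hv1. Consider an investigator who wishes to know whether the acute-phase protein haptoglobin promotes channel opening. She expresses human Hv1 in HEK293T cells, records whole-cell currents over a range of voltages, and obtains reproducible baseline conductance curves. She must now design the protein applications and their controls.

The initial test belongs in chelator-free solution. Although EGTA and EDTA remove inhibitory zinc, either one displaces activation by approximately −40 mV in these cells and can conceal even albumin's action. Loss of a response in chelator therefore cannot exclude binding.

Record at constant pH with neither additive, with haptoglobin, with 1 mM EGTA and with both, since masking varies between preparations. Establish mechanism separately. Direct action is supported when activation persists in H140A, which has low zinc affinity, changes with S3–S4 loop mutations, and is accompanied by association measured by FRET.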